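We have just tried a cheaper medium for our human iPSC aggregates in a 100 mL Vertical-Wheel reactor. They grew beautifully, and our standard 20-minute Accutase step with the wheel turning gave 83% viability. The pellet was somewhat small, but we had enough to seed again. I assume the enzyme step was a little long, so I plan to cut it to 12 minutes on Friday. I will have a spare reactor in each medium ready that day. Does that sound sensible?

Keep 20 minutes for Friday and find out how many cells go missing. Destroyed cells escape the viability reading, so 83% is compatible with losing most of a harvest.

Before either reactor settles, pull 3 mL of well-suspended culture and record what remains. Pellet each sample and give it 20 minutes in 1 mL Accutase at 37°C, flicking every five minutes and pipetting only to finish. Count in triplicate, divide the mean concentration by three, and multiply by the remaining volume. That is your expected total. Now harvest both reactors and express each actual total as a percentage of its expected total.

If only the cheaper medium falls well short, simple overdigestion is unlikely, because its tube spent just as long in enzyme. Suspect that those cells tolerate stirring less well. This is still a hypothesis, so test a slower wheel, gentle external dissociation, or a range of Pluronic concentrations during growth. Keep your main stock in the original medium until recovery, expansion, and morphology hold across three successive reactor passages.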